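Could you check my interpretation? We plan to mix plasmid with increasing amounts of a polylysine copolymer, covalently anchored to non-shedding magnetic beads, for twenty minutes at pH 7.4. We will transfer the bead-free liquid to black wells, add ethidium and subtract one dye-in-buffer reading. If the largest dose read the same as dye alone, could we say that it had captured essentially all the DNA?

Your design resembles a risky one, in which the material under test can act on the indicator as well as on the target. Lost light then has two possible explanations. Some soluble polylysine copolymers quench ethidium by about 25%, so a reading equal to dye alone can hide accessible DNA, and each concentration needs its own polymer-plus-dye blank.

That requires polymer in the measured liquid, however. Yours leaves with the beads before the dye arrives, so dye in buffer is the true background.

Go ahead with the single subtraction, and express each result against the blank-subtracted signal of plasmid given no beads. A reading at background would mean that the beads had removed the DNA down to your detection limit.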